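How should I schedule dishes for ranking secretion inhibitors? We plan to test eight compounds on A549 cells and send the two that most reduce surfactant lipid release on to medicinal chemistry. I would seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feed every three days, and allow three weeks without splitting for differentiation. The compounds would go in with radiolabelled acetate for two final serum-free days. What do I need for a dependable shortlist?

Move your harvest to day 7, because the ranking depends on having healthy, actively secreting controls. Under your conditions, A549 lipid secretion per unit protein is highest at about one week and then declines. Expect over a third of the cells to be dead or dying by day 15. Older dishes divide less and store lipid, so they can pass for differentiated, but dying cells can shed membrane lipids that you would count as secretion.

Seed on day 0 and feed on day 3. On day 5, add each compound or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate. After 48 hours, collect the medium, spin out cells, extract the lipids and count them. Divide by the milligrams of cell protein in each dish, then use those normalised values in this formula:

Percent inhibition = 100 × (1 − treated / vehicle).

Stain an unlabelled parallel well for every treatment with annexin V and propidium iodide, since a toxic compound could distort its own score. Send forward the two strongest day 7 inhibitors that leave viability intact.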